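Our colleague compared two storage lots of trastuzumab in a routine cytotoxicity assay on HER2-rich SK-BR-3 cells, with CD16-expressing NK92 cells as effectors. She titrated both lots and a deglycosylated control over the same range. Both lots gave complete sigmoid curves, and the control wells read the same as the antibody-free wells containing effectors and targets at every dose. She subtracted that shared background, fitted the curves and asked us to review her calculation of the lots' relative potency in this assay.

A hasty subtraction would understate antibody-dependent killing if the control were itself killing targets. That is a real risk with primary CD56+ cells, which are far more sensitive than NK92 cells. With primary effectors and antigen-rich targets, a deglycosylated antibody can behave like a parent weakened a couple of hundredfold and give substantial lysis near 1 µg/ml.

Here the effectors are NK92 cells, and the control matches the antibody-free wells throughout the tested range. There is no residual killing to subtract by mistake, so her background is sound.

The analysis can go ahead as usual. Calculate specific lysis as 100 × (sample − spontaneous release)/(maximum − spontaneous release), subtract the background lysis, and fit a four-parameter logistic curve to each lot. Both curves have upper and lower plateaus, so their EC50 values can be used. Report the difference in log EC50 and the ratio of maximum lysis, with uncertainty from the replicates. She can describe the control as inactive with these effectors over these concentrations, and nothing needs repeating.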